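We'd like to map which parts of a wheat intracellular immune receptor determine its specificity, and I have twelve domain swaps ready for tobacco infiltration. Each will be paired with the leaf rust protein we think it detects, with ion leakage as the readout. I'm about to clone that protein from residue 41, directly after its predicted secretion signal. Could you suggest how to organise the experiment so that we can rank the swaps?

Establish a working effector before ranking anything. Removing 40 residues may cut into the part needed for recognition, making every swap look dead when a slightly longer protein would respond strongly. Untrimmed effectors sometimes fail too. Clone the entire coding sequence, then derive forms lacking 20, 25, 30, 35 and 40 residues, adding start codons. These spacings are only lightly supported starting points. Test all six in one vector, with and without the unmodified receptor, and take a form giving reliable receptor-dependent leakage into your domain comparison.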